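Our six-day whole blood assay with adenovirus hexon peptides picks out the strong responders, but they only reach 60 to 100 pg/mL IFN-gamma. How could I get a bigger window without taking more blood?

Try low-endotoxin hexon protein at 5 µg/mL first, since peptides may degrade in blood too soon to sustain a six-day response. This varies between labs, so compare both formats in the same donors, with an irrelevant protein control.

Also try diluting the blood less. If you're at 1 in 10, compare 1 in 5 using fewer conditions, since each well may contain too few hexon-specific cells. Check that the peptides are at 1 to 2 µg/mL each.

Next, try IL-7 at about 5 ng/mL, or anti-CD28 and anti-CD49d at 1 µg/mL each. Give the negative wells the same additives, and choose by separation from background across strong, weak and nonresponding donors. Harvest overnight and on day three as well, because peptides may work better in shorter cultures.

Meanwhile, measure IP-10 in any stored supernatants. It is induced by IFN-gamma and is often far more abundant, although its background is higher too. If weak responders simply fall below your ELISA's range, a high-sensitivity IFN-gamma assay may be enough.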